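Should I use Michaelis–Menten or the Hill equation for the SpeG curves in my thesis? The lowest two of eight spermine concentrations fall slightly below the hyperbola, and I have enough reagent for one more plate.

Use Michaelis–Menten unless the dip reproduces. SpeG can be cooperative, particularly when diluted without polyamine, but two slightly low points could simply reflect blank error or substrate depletion.

1. Spend the last plate on twelve spermine concentrations in triplicate, from about 0.1 to 10 times the half-saturating concentration, with half below it. Use fresh dilutions, matched blanks and unchanged acetyl-CoA, keeping conversion under 10%. If you started with polyamine-free enzyme, add a series diluted and preincubated with spermine, counting carryover and starting with acetyl-CoA. This can activate SpeG and remove the sigmoid, so use much less enzyme and extend the range lower.

2. Fit both models to each series' individual rates with identical weighting, then compare residuals and run an extra sum-of-squares F test.

3. Choose Hill if it fits significantly better and the coefficient's 95% confidence interval lies above 1, reporting K0.5 instead of Km. Otherwise, keep Michaelis–Menten and state that cooperativity was not detected. Either way, report the order of addition.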